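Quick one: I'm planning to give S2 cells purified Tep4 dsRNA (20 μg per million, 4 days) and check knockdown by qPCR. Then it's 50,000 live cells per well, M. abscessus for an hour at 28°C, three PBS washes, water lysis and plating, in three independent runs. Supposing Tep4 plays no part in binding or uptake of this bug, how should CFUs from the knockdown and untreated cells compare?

Let's first size up the dsRNA, since only one arm gets it. For a roughly 500 bp product, 20 μg is about 60 pmol, or a few tens of millions of molecules per starting cell. It enters through scavenger receptors that also recognise bacteria, so we could imagine competition. To halve CFUs, though, it would have to block about half of all binding during the infection hour. Receptors turn over in minutes to hours, and after four days of uptake, degradation and cell division, replating in fresh medium removes most of what remains. Mycobacteria also have other entry routes. S2 cells generally phagocytose well after such soaking, so a large lasting effect is unlikely.

Could growth differences distort the count? We reset both arms to 50,000 live cells, which removes differences in proliferation. M. abscessus takes roughly four hours or more to double, so one hour allows at most about 20% growth, shared by both arms. We are essentially counting bound plus internalised bacteria.

We should therefore expect about the same CFUs from knockdown and untreated cells, a ratio near one within plating scatter, even with strong knockdown by qPCR. An irrelevant dsRNA arm would help attribute any unexpected drop, but it doesn't change that prediction.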